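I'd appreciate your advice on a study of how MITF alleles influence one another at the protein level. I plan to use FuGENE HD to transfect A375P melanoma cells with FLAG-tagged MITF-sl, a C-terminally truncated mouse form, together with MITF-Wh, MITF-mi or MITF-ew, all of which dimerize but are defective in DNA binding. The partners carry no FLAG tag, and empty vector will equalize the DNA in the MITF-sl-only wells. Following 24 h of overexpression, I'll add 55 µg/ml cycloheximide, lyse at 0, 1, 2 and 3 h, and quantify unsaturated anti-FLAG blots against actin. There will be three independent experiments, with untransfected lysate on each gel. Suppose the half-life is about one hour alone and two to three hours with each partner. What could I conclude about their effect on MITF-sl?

You could conclude that each partner stabilizes MITF-sl in these cells, extending its half-life roughly two- to threefold, and that the partner needs no normal DNA binding to do so.

Cycloheximide stops new synthesis, and only MITF-sl carries FLAG, so the signal follows its decay. Normalizing each course to its own time zero accounts for differences in starting expression. At three hours, about 12% should remain alone versus 35–50% with a partner, which unsaturated blots in three experiments should resolve. The chase is too short to rank the partners finely. Stabilization through heterodimer formation is the natural explanation, and a dimerization-defective partner would test that mechanism.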